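A western blot can be used to measure how much secreted amyloid precursor protein a brain contains. Unfortunately, the full-length protein runs almost alongside it, and an antibody against their shared domain adds the two together.

Another gel assay follows attachment of the protein LC3B to lipid. Its product band can also hold a soluble intermediate, so even a failed reaction looks successful. In both assays, turning up in the right place proves too little.

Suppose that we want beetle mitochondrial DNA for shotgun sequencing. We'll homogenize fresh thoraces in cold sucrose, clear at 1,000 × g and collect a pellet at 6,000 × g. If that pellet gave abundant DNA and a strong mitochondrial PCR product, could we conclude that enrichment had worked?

The pellet is our band, and the PCR shows only that mitochondria are among its contents. We could be badly overrating its purity. In moth thorax, much nuclear DNA outlasts the first spin, probably in small or broken nuclei, and this very pellet is no richer than unfractionated tissue. For beetles, that's a suspicion to test.

Divide the cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g, then take each supernatant to 13,000 × g. Compare mitochondrial-to-nuclear qPCR ratios in all the pellets with reserved homogenate. If beetles behave like moths, enrichment should appear in a final pellet. In that case, use the best intermediate force to discard nuclear material, and sequence what its supernatant yields at 13,000 × g.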